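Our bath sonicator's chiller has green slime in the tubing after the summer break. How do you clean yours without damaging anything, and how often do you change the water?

That is almost certainly algae with some biofilm. I'd replace any removable tubing, because it is cheap and rarely comes fully clean, then flush the rest.

- Unplug both units, drain them, wipe the bath and reservoir with a soft cloth and mild detergent, and rinse or replace any filter.
- Refill and circulate lukewarm water with a cleaner approved for both units for about 30 minutes, with sonication and cooling off. If the manuals allow it, about 1% hydrogen peroxide is a useful disinfectant.
- Drain and flush at least three times, until there are no flecks or foam. Fit the new tubing afterwards so it stays clean.
- Refill to the mark, clear any trapped air and check for leaks.

Avoid bleach unless the manufacturer specifies it, since it can pit stainless steel. Keep abrasives off the tank and alcohol off acrylic, and never run the pump or sonicator dry.

Change the bath water weekly and the chiller water monthly, or everything weekly if they share a loop. Distilled or deionised water is usual, but check the specified grade, as some units prohibit ultrapure water. Opaque tubing and draining before long breaks do the most to prevent regrowth. If the slime returns within a couple of weeks, repeat the flush and ask the manufacturer about a compatible algicide.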